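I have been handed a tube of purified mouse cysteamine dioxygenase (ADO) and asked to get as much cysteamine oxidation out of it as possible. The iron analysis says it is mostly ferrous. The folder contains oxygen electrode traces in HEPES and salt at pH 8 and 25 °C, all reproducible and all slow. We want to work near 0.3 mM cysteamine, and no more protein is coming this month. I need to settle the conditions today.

What catches my eye is that the buffer contains no glycerol, while our substrate is far below a KM of several millimolar. That is where concentrated glycerol helps most. At 55%, I can expect roughly seven times the rate, against two to three times at saturation. Despite the viscosity, it seems to help cysteamine bind the ferrous iron productively, through both amine and thiolate. That explanation is indirect and the evidence is thin, so I will check the gain myself.

A few percent would do little. For each 1 mL at 55% by volume, I need 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. That leaves 222 µL for water, enzyme and substrate. I must subtract any glycerol arriving with the enzyme. Anything above 55% is untested.

I am tempted to protect the scarce protein with BSA, but it inhibits, as do sucrose and PEG-200. Reductants and chelators stay out until I have tested them.

I will mix thoroughly, equilibrate with air at 25 °C, add enzyme and start with fresh cysteamine. Oxygen enters this mixture slowly, so the incubations need gentle aeration.

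For timing, v = kcat[E][S]/(KM + [S]), counting only ferrous enzyme. At our low substrate level, the half-life is 0.693/((kcat/KM)[E]). Taking roughly 500 M⁻¹s⁻¹ and 1 µM enzyme, I get a little over 20 minutes, where the old buffer would need about two and a half hours.

First I will compare initial rates at 0, 40 and 55% with 0.3 mM cysteamine, each with an enzyme-free control. Oxygen uptake need not mean product, so I will also measure hypotaurine, diluting the mass spectrometry samples and calibrating at each glycerol level because ionization changes. The best condition then stays fixed for every later comparison.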